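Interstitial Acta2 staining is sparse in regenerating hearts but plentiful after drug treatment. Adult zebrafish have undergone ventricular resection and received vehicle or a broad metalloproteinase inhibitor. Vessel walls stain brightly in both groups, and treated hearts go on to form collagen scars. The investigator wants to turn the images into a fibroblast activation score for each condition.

The usual approach is to count interstitial Acta2+ cells as myofibroblasts, but that rule comes from adult mammalian hearts and fails in this preparation. Sparse staining hides activation, since zebrafish fibroblasts answer resection by upregulating postnb and fn1a/b without a detectable change in acta2. Plentiful staining under GM6001 comes from cells that lack a col1a2 fibroblast reporter. Essentially all of the increase can therefore be misassigned, and the eventual scar makes the error convincing.

Bright vessel walls show that the antibody works. Correct the analysis as follows.

1. Mark fibroblasts with a col1a2 or tcf21 reporter, then add Acta2 and nuclear stains. Bear in mind that epicardium shares tcf21.
2. Distinguish endothelium with fli1a. It greatly outnumbers fibroblasts, and endocardial cells also express col1a2 and pdgfra.
3. Sample both conditions on days three and seven, with uninjured hearts as the baseline.
4. Set aside Acta2+ cells associated with vessels. Record whether each of approximately 650 cells per heart has the reporter, Acta2, both or neither.
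5. Divide the number with both labels by the total with Acta2. A result near zero is expected and means that labelled fibroblasts supply almost none of the signal.
6. Test that result with a second fibroblast marker or a lineage trace, in case the reporter misses cells.
7. Base the activation assessment on how many fibroblasts are present and how strongly they express postnb and fn1a/b.

If co-labelling is impossible, write "more interstitial Acta2+ cells of undetermined identity". Explain that such cells lack a fibroblast reporter in this model and so do not demonstrate fibroblast activation. Softening the label to "myofibroblast-like" preserves the mistake. The stain establishes neither contractility nor which cells deposit the scar.

The co-staining evidence is narrow, covering one reporter, one nonspecific inhibitor and the first week. Measure overlap again for older wounds, cryoinjury or other causes of regenerative failure.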